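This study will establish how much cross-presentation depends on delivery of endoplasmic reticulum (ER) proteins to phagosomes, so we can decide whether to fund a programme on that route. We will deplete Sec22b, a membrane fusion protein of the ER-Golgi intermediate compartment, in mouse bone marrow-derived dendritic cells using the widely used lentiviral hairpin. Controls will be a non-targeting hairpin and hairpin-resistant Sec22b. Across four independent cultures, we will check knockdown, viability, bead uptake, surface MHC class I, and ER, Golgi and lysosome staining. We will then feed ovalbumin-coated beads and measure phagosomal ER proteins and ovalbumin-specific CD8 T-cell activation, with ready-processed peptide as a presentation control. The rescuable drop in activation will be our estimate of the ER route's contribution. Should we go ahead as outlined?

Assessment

A hairpin can suppress unintended transcripts, and lentiviral transduction can alter dendritic cells. The non-targeting control covers transduction, while resistant Sec22b should restore only what was lost through Sec22b itself. Counting just the rescuable drop therefore deals reasonably well with off-target effects.

General secretory damage is another possibility, since Sec22b supports traffic between the ER and Golgi. If that left cells sick or short of MHC class I, the viability, surface staining and peptide controls should reveal it, particularly at a non-saturating peptide dose. Bead uptake covers differences in antigen supply.

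The harder step is equating dependence on Sec22b with dependence on ER protein delivery. That requires the protein to have only one relevant job. Yet Sec22b also tethers ER membrane at contact sites without fusion, influencing phagosomal lipids and maturation, and its loss can speed lysosomal fusion and antigen destruction. Cross-presentation benefits from slow proteolysis, because the epitope must survive long enough to be loaded. Faster digestion could therefore reduce T-cell activation even if the delivered ER proteins contributed nothing.

Would the controls distinguish those explanations? Restoring Sec22b restores delivery and normal maturation together. Ready-processed peptide bypasses the phagosome, and lysosome staining shows organelle appearance without measuring how quickly ovalbumin disappears. Phagosomal ER proteins would fall in either case. Every check could thus pass while the estimate credited the wrong mechanism. Residual Sec22b could also sustain delivery, so the drop would not even be a secure upper bound.

I would not use the study as outlined to decide funding. I am confident that it measures Sec22b dependence, with a substantial risk of misattributing that to the ER route. I would add a time course of ovalbumin degradation on recovered beads in control, depleted and rescued cells. I would also require an independent block of delivery, such as disrupting the partner syntaxin 4, to reduce cross-presentation while leaving degradation unchanged, before assigning any share of the effect to ER proteins.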